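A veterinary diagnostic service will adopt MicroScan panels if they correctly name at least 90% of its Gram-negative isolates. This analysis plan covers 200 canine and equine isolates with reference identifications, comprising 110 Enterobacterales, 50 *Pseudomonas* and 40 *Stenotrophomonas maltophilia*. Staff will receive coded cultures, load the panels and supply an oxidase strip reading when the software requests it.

A simple tally of mismatches could reject good panels for errors caused by the strips. Some oxidase products read *S. maltophilia* as positive despite passing routine controls, changing the biotype to that of another non-fermenter. The accuracy lost equals the species' share, here 20%, multiplied by its oxidase-driven misidentification rate.

Before enrolment, the strips and a competing brand will be tested on *P. aeruginosa*, *E. coli* and twelve additional confirmed *S. maltophilia* isolates. Both will sample the same overnight blood agar growth and be timed as labelled. The brand giving negative *S. maltophilia* readings and correct controls will govern disputed entries.

All strip positives will receive the second test, keeping staff blinded. Both readings will be logged, and reference names will never dictate entries. Double positives will be kept because positive strains exist.

Where an entry changes, the biotype will be recomputed with the original wells. Recovery of the reference species at 85% probability or above will count as an oxidase-driven error.

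As this precaution rests on little evidence, the report will give brand disagreement, lots, and initial and revised accuracy.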